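Mass spectrometry is used to find where ubiquitin is attached to a protein. Attachments to cysteine are chemically delicate and often presumed lost during boiling and digestion. However, if the conjugate is abundant and reducing agents are omitted, enough tagged peptide can persist to identify the site.

The antibody JIM5 is used to find pectin in plant extracts. It prefers pectin bearing some methyl esters, which alkali removes, so an alkaline extract seems certain to read blank. Nevertheless, the antibody can still detect pectin there.

The common thread is that a destructive step can leave enough to measure.

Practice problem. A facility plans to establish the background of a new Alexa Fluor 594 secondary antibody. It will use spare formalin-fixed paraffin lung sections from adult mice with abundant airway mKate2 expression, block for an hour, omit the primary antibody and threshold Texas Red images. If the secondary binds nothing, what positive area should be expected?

An answer of zero presumes that processing has made the specimen blank. Match the parts, remembering that the mechanisms differ.

| Case | Treatment | What remains detectable |
|---|---|---|
| Ubiquitin | Boiling and digestion | Tagged peptide |
| Pectin | Alkali | Antibody binding sites |
| Lung | Formalin and paraffin | Reporter fluorescence |

Reporter light would raise the apparent background, and a clean antibody could be rejected as sticky.

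Expect positive area over the expressing cells, because mKate2 can retain its native fluorescence after dewaxing and shows through Texas Red filters. The amount depends on brightness and threshold. To confirm the source, compare DAPI-only sections from reporter-positive and reporter-negative mice at matching exposures. Then judge the secondary on reporter-negative lung, imaged with and without it.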